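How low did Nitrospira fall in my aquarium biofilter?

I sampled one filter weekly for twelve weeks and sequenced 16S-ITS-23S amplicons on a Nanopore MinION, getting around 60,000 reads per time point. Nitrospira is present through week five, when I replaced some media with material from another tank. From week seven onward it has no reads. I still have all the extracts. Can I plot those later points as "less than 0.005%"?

Measure those extracts with different primers before plotting any limit. Your figure comes from 3/N, but the bound is really about 3/(N × r), where r is recovery relative to the other bacteria. Long ribosomal amplicon workflows can recover a genus so poorly that it yields nothing at 10% abundance or more. Extra depth or a modest safety factor cannot fix that. Your early positives do not settle it either, since the later strains could differ.

Evidence on how often this happens is thin and mixed, and your kit may be fine. However, Nanopore profiling also depends on amplification and taxonomic assignment, both possible causes, so check it as follows.

1. Put a mock community through everything from extraction to classification, ideally including biofilter Nitrospira. Confirm that each member appears. A pass covers only the strains tested.
2. Classify your raw reads before length filtering and any denoising or clustering. Search unassigned sequences and related genera. An empty search still leaves amplification failure possible.
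3. Run short-read 16S sequencing, or Nitrospira qPCR paired with total bacterial qPCR, on the same DNA. Include known positives and extraction blanks. This is the step that decides your question.
4. Wherever Nitrospira is clearly above the blanks, call the MinION result a false negative. Elsewhere, plot the second assay's validated detection limit as a fraction of 16S copies.
5. If you cannot retest, label the points "not detected" with no percentage. Give the read counts in the caption and explain that the method can overlook abundant organisms, so these points establish neither absence nor rarity.

Count your positive weeks as a minimum. If Nitrospira was missed, the other percentages are inflated and the later community looks simpler than it was. The long reads remain useful for following the variants they did capture.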